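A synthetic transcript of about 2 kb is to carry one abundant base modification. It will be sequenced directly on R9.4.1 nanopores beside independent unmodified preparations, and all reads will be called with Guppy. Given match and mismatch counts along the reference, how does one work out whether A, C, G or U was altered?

Compare every position with itself in unmodified RNA. Its error rate, mismatches / (matches + mismatches), reflects both background and modification, so subtracting the control rate is a sensible way to isolate the change. Summing by base loses the distinction you need, since biotinylated cytidine and pseudouridine both raise mainly U errors. Instead, sort the differences and count bases among the top and bottom 100. This is established for just one heavily modified synthetic template, and 2′-O-methylation can fool it. For a base modification, nominate whichever base is enriched at the top over the bottom.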